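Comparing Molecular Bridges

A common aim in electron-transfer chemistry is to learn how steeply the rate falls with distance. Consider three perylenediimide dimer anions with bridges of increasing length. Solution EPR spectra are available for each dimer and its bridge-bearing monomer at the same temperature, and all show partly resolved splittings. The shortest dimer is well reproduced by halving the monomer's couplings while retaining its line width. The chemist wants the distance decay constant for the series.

The usual approach exchanges only resolved couplings and borrows the monomer's apparent width, wrongly treating unresolved protons as fixed broadening. Hopping narrows their contribution by up to √2. Finite exchange meanwhile adds broadening, 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites and k is the hopping rate. Because these effects can cancel, the shortest dimer need not be in the fast limit. Rate errors may also differ between bridges, altering the decay constant.

For each bridge, measure frozen-solution proton ENDOR and confirm that monomer and dimer match. Validate calculated couplings by simulating those spectra. Add the largest isotropic proton couplings to the exchange model, active only on the occupied site. Refit the monomer's residual width with exchange made negligible, which prevents double counting. Then fix that width and fit k alone. The decay constant is the negative slope of ln k against distance.

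Use near-infrared comparisons with the monomers to identify coherently delocalized dimers, which must be excluded. Since validation remains sparse, repeat the analysis without the added protons to gauge the bias.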